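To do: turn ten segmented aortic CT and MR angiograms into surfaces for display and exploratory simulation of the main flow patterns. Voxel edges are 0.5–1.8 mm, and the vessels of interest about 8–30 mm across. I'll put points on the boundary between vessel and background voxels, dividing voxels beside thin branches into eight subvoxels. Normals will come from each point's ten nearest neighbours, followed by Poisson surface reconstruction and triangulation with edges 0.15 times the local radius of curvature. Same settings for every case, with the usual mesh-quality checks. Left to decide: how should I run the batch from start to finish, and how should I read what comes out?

Let's ask what each step does to the wall besides its intended job. Boundary points carry the voxel staircase, with position errors up to roughly half a voxel, or 0.25–0.9 mm. Subdividing adds no anatomical information, but it gives thin branches more points while leaving the boundary in place.

Next, our ten-neighbour normals average over a small patch. They could go wrong if that patch reached the opposite wall or an adjacent vessel. Even our worst case is over four voxels across, and subdivision makes the patch smaller still, so trouble should be confined to nearly touching walls.

Poisson reconstruction then smooths the staircase. Could it shrink or displace the lumen? To change the main flow patterns, we would need a substantial narrowing, a lost branch or a false connection. Our points straddle the underlying wall, so with an adequately fine reconstruction grid we expect displacement of a fraction of a voxel. A rough 0.3 mm radial error is 2% in a 30 mm aorta and 7.5% in an 8 mm branch. That matters for branch resistance and wall shear, but should leave the broad flow picture intact.

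Finally, triangles cut inside curved walls. Edges of 0.15 times the radius give us about 42 segments around a circle and an inward error near 0.3% of the radius, which is negligible.

So we can run the batch as planned. We work in physical millimetres, generate the points, orient normals outwards, reconstruct on a grid finer than the smallest voxels, and triangulate. We then run the quality checks and overlay each surface on its segmentation, looking at branch origins and close contacts. For simulation, we cut open the capped ends, add flow extensions and build the volume mesh. We can read the results as faithful, smoothed versions of the segmentations, suitable for display and main flow patterns, with small-branch shear and pressure drops remaining approximate.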